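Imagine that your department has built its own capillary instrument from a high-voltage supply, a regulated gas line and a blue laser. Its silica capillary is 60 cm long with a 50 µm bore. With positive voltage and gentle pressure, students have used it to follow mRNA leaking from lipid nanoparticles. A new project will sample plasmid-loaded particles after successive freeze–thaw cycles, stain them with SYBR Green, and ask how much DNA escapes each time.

Free plasmid and DNA-loaded particles have nearly the same mobility at pH 8, and both fluoresce with this dye. Those are properties of the sample, so they follow it onto a homemade instrument. With the mRNA arrangement, escaped DNA would sit beneath the particle signal, and you could not measure leakage separately.

Make two changes together. Coat the wall with a dynamic neutral coating to suppress electroosmotic flow, and make the inlet negative while pressure still pushes toward the detector. Free DNA should now lead by a clear margin, possibly because DNA and particles ride different streamlines.

The starting point for a 40 cm capillary of this bore is −10 kV and 0.6 psi. Keeping the same field and pressure gradient over 60 cm gives −15 kV and 0.9 psi. That is an extrapolation, so verify that a plasmid spike enlarges the first peak and that propanol disruption moves signal into it.

After each cycle, calibrate intact and disrupted portions with matrix-matched standards, allow for dilution, and plot free concentration as a percentage of total.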